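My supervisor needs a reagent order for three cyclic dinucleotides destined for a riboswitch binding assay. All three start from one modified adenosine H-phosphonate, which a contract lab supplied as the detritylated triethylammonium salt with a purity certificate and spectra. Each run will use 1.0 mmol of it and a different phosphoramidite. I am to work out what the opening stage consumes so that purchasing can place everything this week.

The order needs dichloroacetic acid and pyridine for this stage, although there is nothing to detritylate. Without them, the supplied salt may sit as a suspension in acetonitrile and waste the amidites. Buying ethylthiotetrazole or spare pyridinium trifluoroacetate would offer no insurance against that.

For each run, I dissolve the salt in 12 mL of dichloromethane and give it 10 minutes with 0.18 mL of water and 12 mL of 6% acid in dichloromethane. I neutralize with 1.46 mL of pyridine, remove the solvent, and chase with anhydrous acetonitrile three times. I budget no purification here, as that could remove the pyridinium salt that probably activates the amidite.

The residue must dissolve in roughly 2.5 mL of dry acetonitrile before it receives 1.3 mmol of amidite in another 7.5 mL. Coupling takes 10 minutes with nothing else added, and oxidation takes 30 minutes with 3 mmol of tert-butyl hydroperoxide.

I will triple those quantities and allow extra for a test portion. The benefit is not established across substrates, so that portion will check dissolution, coupling and protecting group survival.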